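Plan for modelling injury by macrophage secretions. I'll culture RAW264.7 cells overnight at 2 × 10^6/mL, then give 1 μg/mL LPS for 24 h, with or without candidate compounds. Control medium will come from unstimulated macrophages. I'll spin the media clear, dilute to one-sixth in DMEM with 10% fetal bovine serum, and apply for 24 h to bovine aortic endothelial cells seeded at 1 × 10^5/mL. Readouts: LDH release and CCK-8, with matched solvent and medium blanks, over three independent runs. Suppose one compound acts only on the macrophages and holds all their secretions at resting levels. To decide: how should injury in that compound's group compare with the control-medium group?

Resting secretions would mean control-level injury only if secretions were the sole harmful thing transferred. Spinning removes cells but leaves LPS in the medium. A sixfold dilution of 1 μg/mL gives up to about 170 ng/mL, whereas control medium has none.

Is that enough to matter? Bovine aortic endothelial cells are unusually sensitive to direct LPS injury, responding at roughly nanograms to tens of nanograms per mL, and the serum supplies the soluble CD14 and LPS-binding protein they need. Even if the macrophages removed 90%, about 17 ng/mL would remain for 24 h. A compound acting only on macrophages cannot block this, and solvent and medium blanks won't correct for it.

I'll add LPS medium incubated without macrophages and diluted identically, and check its effect with polymyxin B. Better still, I'll pulse the macrophages with LPS, wash, and collect secretions in fresh medium.

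As planned, the compound's group should still show more injury than the control-medium group, with higher LDH release and lower CCK-8 signal, despite fully suppressing the macrophage response.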